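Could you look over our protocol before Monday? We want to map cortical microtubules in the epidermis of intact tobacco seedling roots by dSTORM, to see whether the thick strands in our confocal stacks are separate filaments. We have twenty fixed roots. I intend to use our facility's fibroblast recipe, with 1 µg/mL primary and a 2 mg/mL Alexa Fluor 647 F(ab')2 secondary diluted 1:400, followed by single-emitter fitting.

Your 1:400 dilution puts 5 µg/mL of secondary into thick, walled tissue. Fibroblasts can be imaged in TIRF, but roots need deeper illumination, which lights up dye outside the focal plane. That glow, together with simultaneous blinks in bundles, can erase filaments from the reconstruction.

1. Digest the walls lightly, treat with 1 mg/mL sodium borohydride for 20 minutes, and apply your primary as planned.

2. Make the decisive change by dividing the roots among 0.02, 0.04, 0.1 and 0.4 µg/mL secondary. My first choice is 0.04, which is 1:50,000 from your stock. Incubate for three hours at 37°C, then wash and postfix.

3. Add drift beads and acquire 25,000 frames at 20 Hz, slightly below the critical angle.

4. Among conditions with continuous filaments, adopt the most precise, counting background in the estimate. Single microtubules should look roughly 50-60 nm wide.

These amounts come from Arabidopsis, and success varies between labs. Stain two roots at 1:400 alongside the others to check whether dilution helps in tobacco.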